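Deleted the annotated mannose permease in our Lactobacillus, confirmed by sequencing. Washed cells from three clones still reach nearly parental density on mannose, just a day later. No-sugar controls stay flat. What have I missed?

Probably a second transporter. Lactobacilli often carry several PTS systems with overlapping specificities, and mannose can enter through another mannose-family system or a glucose transporter. The delay suggests you did remove the main route, since slower uptake can still give the same final density.

The next possibility is that you're selecting suppressors that switch on a normally silent transporter, which can happen in all three clones. Less likely is carryover of the parent or a contaminant. Your flat controls rule out growth on the base medium, and trace glucose in the mannose wouldn't support nearly full yield.

I'd work through it in this order:

1. Take cells that grew on mannose, purify colonies, passage them twice on another sugar and return them to mannose beside the original mutant and parent. If the delay returns, you have a slow or inducible backup. If it's gone, the change is heritable. PCR those colonies for the deletion to exclude the parent, then sequence two or three genomes, looking near transporters and their regulators.
2. Record full growth curves in that experiment, at about 0.1%, 0.5% and 2% mannose. A mutant growth rate that depends much more on concentration than the parent's suggests low-affinity uptake. Use filter-sterilised mannose, since autoclaving it in medium can convert some to other sugars.
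3. Plate dilutions of the unexposed mutant on mannose and glucose versions of your medium. Similar counts with uniformly small colonies on mannose mean every cell can do it, whereas a few large colonies mean suppressors.
4. Search the genome for other mannose-family IIC and IID components, check their expression on mannose by RT-qPCR, and delete the best candidate in your mutant. If none stands out, a ptsI deletion tests whether the route is a PTS at all, though it will affect many sugars.

If you only need to show that this permease transports mannose, complementing the delay is good evidence. If you need a strain that can't grow on it, skip the transporter hunt and delete mannose-6-phosphate isomerase. That should block growth whichever way mannose enters, provided no other enzyme substitutes, so check the genome first and follow growth for three days. The block may also cause mannose sensitivity from sugar phosphate accumulation, which would exaggerate any fitness defect. Test this by growing the mutant on another sugar with and without mannose. If it's inhibited, look for a lower concentration that still benefits the parent without harming the mutant.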